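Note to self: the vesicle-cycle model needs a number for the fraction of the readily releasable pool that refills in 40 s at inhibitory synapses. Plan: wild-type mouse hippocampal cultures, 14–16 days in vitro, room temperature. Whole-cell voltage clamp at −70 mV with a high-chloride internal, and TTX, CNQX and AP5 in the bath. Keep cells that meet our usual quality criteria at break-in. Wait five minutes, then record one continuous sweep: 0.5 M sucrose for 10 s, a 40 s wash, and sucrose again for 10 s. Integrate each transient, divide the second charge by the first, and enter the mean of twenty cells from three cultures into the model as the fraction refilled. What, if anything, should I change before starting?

The number I want is presynaptic, but I am measuring chloride charge, so the ratio works only if a vesicle produces about the same charge in both pulses. The blockers isolate inhibitory release, and pairing within a cell cancels synapse number.

Could chloride still be loading after five minutes? With a soma of a few picolitres and access around 10 megohms, exchange should take tens of seconds, and diffusion along 200 micrometres of dendrite takes roughly ten more. Loading should be essentially finished. A response of two nanocoulombs then removes about 20 femtomoles from a store of several hundred. Thin dendrites may deplete further, but the wash allows most of that to be replaced.

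Receptor desensitization is a closer contest, since each synapse releases perhaps ten vesicles within seconds. Still, most receptors should recover within the wash. Even if a third entered a slow state with a 15 s recovery constant, only about two percent would remain there. Rundown over tens of minutes should likewise cost little in a one-minute sweep.

Refilling also continues during sucrose. If its time constant is around ten seconds, newly primed vesicles could contribute appreciably to a ten-second response. Integrating the transient above the late plateau, identically for both pulses, largely handles that. Solution exchange of a second or so is small against the interval, and since the model asks for recovery at 40 s, I do not need a full time course.

What break-in criteria cannot tell me is whether access survives the osmotic shrinkage. At one nanoamp, a rise from 10 to 20 megohms costs another 10 mV of driving force, which would mimic roughly fifteen percent less refilling.

I will run the protocol as planned, adding a small test step before each sucrose application and excluding cells whose access changes by more than a fifth. I am fairly confident the mean will serve as the room-temperature refilled fraction.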